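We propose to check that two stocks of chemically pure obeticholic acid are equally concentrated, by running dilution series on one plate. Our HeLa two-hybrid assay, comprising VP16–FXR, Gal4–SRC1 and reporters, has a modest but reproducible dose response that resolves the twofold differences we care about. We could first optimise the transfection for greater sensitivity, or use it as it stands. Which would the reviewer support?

Variation between plates is no objection, since the stocks will share one.

I paused longer over the use of a receptor without its customary partner. Proteins deprived of a supporting neighbour often bind less well. In HeLa cells, FXR without added RXR can recruit coactivators so poorly that real agonists seem inert, probably because the cells' own RXR is insufficient. That may well explain your modest response.

To mislead you, however, the damping would have to erase the response or affect the samples differently. Your assay already resolves the difference of interest, and both tubes contain the same molecule. Equal concentrations will be damped equally, while a more dilute stock will still shift the curve.

I support the second option. Keep the present transfection, without RXR, normalise firefly to Renilla and then to vehicle, and compare the positions of the two curves.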